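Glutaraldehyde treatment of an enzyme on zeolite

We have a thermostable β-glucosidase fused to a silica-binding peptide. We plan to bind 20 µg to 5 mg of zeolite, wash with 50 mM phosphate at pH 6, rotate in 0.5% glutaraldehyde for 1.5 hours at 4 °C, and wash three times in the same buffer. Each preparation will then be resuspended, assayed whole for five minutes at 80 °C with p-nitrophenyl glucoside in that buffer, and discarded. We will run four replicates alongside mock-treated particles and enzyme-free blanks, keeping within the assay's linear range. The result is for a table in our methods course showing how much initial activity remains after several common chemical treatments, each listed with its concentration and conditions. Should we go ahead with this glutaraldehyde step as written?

Glutaraldehyde reacts mainly with lysines, so it may inactivate some of your glucosidase, leave some partly active and barely touch the rest. That would complicate a study of mechanism or an estimate of kinetic constants. Your table asks how much activity the preparation has left after a stated treatment, though, and even a substantial loss is a valid entry.

The more serious possibility is that treated and mock particles reach the assay carrying different amounts of enzyme. Some molecules will be held firmly through the peptide and others loosely adsorbed, and crosslinking could retain loose ones that the mock loses. However, you wash before treatment, in the same buffer used afterwards, so most of the easily shed enzyme should already be gone. I would expect any remaining difference to be small, and it is part of the treatment's net effect on recovered activity.

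Release at 80 °C would matter if you reused the particles or assayed only a washed pellet. You assay each preparation whole and once, so enzyme that comes off in the heat stays in the tube and still counts. Crosslinking might also protect against heat, flattering the treated sample if the mock were dying during the measurement. With a thermostable enzyme and five minutes within the linear range, there is little room for that.

The chemistry raises no obvious difficulty either. Phosphate has no amines to consume the glutaraldehyde, and three washes should leave little free reagent. Unquenched aldehyde groups could keep reacting during storage, but you are going on to the assay and then discarding the particles. The enzyme-free blanks cover spontaneous substrate hydrolysis and background from the zeolite. Cold treatment at pH 6 will probably modify the protein less than a warm, alkaline one would, which is no problem when the conditions are printed beside the result.

I am fairly confident that activity relative to the mock will be the number your table needs. Go ahead as written.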